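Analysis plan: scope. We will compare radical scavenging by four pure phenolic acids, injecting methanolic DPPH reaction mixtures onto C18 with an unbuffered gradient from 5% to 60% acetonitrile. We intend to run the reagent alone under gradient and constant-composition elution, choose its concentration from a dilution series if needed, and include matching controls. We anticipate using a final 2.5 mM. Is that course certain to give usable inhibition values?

Each radical peak will reflect two processes: reaction with the sample and loss during chromatography. Water-rich, unbuffered gradients on C18 convert DPPH to DPPH-H to a variable extent, sometimes removing the whole peak at 1 mM. Raising the concentration is the first remedy to try, but its success must be checked. The plateau near 2 mM applies to 20 µL methanolic injections on Zorbax Eclipse XDB-C18, so we will locate our own.

1. We will exclude acetic acid from the eluent, since it degrades the radical even at 2.5 mM.
2. We will inject fresh DPPH alone at the working concentration under our gradient and isocratic 60% acetonitrile, with identical flow and injection volume. We will integrate the radical at 517 nm and DPPH-H at 330 nm.
3. Similar radical areas and radical/DPPH-H ratios will mean that the concentration stands. Less radical with more DPPH-H under the gradient will indicate conversion. Less radical without extra DPPH-H will prompt checks for other products, poor solubility or adsorption.
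4. If there is conversion, we will run DPPH alone at 0.5–2.5 mM under the gradient and find where the ratio levels off, confirming that the detector is not saturated.
5. We will try a final concentration on that plateau, such as 2.5 mM for one beginning at 2 mM, and repeat step 2. If conversion persists, we will try a less aqueous start that still separates the peaks.
6. We will calculate percent inhibition as 100 × (1 − sample radical area/control radical area), using a DPPH-only control under the same gradient.

Agreement between elution conditions shows consistency without establishing absolute accuracy. We will begin comparing the four acids once the gradient and isocratic runs agree, and report the concentration and gradient with every value.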